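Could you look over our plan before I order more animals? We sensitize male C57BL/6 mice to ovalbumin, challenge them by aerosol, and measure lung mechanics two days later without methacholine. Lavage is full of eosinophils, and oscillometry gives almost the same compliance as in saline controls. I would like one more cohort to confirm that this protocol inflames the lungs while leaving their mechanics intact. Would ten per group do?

Change the maneuver before choosing the number. In mice allergic to dust mite, compliance can look only a few percent low by oscillometry, yet be about a third lower when measured from an airless lung. Repeating your protocol could miss such a loss again. A partial pressure–volume loop is little better, even if it reaches 40 cmH₂O.

Collect your usual readings first, because the next step is terminal. With the mouse deeply anesthetized, ventilate with pure oxygen for about five minutes, then close the airway for about five more so the gas is absorbed. Inflate slowly to 40 cmH₂O and deflate to −10. Your primary outcome is the deflation slope, C = ΔV/ΔP, over a fixed linear window near 3–7 cmH₂O. Rule out leaks and incomplete degassing.

The evidence comes from female BALB/c mice in one laboratory, so pilot this in your ovalbumin males and size the cohort from that. For now, say that oscillometry detected no difference and that a substantial full-range deficit remains possible.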